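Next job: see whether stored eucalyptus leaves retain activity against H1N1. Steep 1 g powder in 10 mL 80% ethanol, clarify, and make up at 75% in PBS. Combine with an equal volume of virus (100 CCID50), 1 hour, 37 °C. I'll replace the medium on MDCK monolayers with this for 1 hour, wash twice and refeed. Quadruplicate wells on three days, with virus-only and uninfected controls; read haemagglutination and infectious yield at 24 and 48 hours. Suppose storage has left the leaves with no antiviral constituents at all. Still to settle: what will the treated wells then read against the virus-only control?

The ethanol is never removed. Starting at 80%, it falls to 60% in PBS and to 30% once mixed with virus. An hour in 30% ethanol at 37 °C will probably inactivate most or all of a mere 100 CCID50 of enveloped virus. The same mixture then replaces the medium for an hour, and MDCK cells tolerate only a few percent ethanol. The monolayers will be largely killed, and washing won't rescue them, so any surviving virus will have almost nowhere to replicate. Neither control contains ethanol, and repeating on three days will just reproduce the artefact.

I need to evaporate the solvent, redissolve the residue and find a non-toxic working dilution by viability assay on uninfected cells, then include a matched solvent-plus-virus control.

As written, treated wells will show little or no haemagglutination or infectious yield at both 24 and 48 hours, while the virus-only control grows normally. Completely inactive leaves will look strongly antiviral.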